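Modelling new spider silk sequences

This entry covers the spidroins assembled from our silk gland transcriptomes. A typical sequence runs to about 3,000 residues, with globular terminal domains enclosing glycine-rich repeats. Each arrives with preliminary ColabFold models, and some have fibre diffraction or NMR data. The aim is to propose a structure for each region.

1. Split the sequence into unmasked fragments under about 1,000 residues, preserving domains. Masking throws away repeat information.
2. Plot non-gap sequences per position before excluding any coil. This matters most, because default MMseqs2 searches can leave repeats nearly unaligned, making every model look disordered.
3. Merge Jackhmmer hits from UniRef90, small BFD and MGnify, starting at minimums of 50% query coverage and 20% identity. Poorly covered repeats can gain hundreds of times more sequences.
4. Replot depth to confirm the gain. Reduce the coverage cutoff if it excludes terminal-domain homologues.
5. Generate five models with eight ensemble passes, which resample the alignment and differ from recycles. Relax them with Amber.
6. Look for one topology across models, independent runs and repeat regions. Recurrence justifies a hypothesis even around pLDDT 50.
7. Record each domain's depth and pLDDT under both searches, so readers see any alignment dependence.
8. Test candidates against fibre diffraction, NMR and electron microscopy, because this procedure has little validation and AlphaFold2 can invent solenoids.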